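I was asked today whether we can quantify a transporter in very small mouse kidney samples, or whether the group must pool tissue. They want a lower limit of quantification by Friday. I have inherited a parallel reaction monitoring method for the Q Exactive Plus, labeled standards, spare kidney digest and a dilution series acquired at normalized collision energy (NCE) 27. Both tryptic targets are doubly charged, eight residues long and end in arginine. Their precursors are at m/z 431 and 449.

I could calculate the limit from the existing dilutions, but it depends on fragment signal, so I should check the energy first. Using 27 × (m/z ÷ 500) × 0.9, I get direct collision energies (CE) of about 21 and 22. Short peptides like these usually give most at 10-12, around half as much. I might end up recommending pooling merely because the method destroys its own fragments.

Trying 18 or 19 would still leave me too high. I will begin at 10, the lowest setting, and go up in twos until the signal clearly sinks, following the top ten or so fragments and their sum. If I see nothing but decline, I will record the maximum as being at the instrument limit. The rule of thumb rests on few peptides, so my curves get the last word.

Next I need a quantifier that is clean in kidney digest, with CE chosen from its curve and qualifiers still readable. After a triplicate check against NCE 27, I will repeat the dilutions in matrix at the final settings. That limit will decide the pooling question.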